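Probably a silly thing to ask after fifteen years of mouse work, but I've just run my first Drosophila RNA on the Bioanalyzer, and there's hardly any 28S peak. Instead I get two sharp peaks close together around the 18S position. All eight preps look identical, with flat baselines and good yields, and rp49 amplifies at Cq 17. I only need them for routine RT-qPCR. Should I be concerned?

No, that's what good Drosophila RNA looks like. Fly 28S rRNA is naturally cut into two pieces, at the so-called hidden break, and these are held together by base pairing. Heating before loading separates them, and they run close to the 18S. With sharp peaks, flat baselines and rp49 at Cq 17, you can go straight on to your RT-qPCR.

A few things are useful to know when coming from mouse:

1. Ignore the RIN and the 28S/18S ratio, which assume an unbroken 28S. Real degradation shows up as broadened peaks and a raised baseline towards the smaller sizes.

2. If you'd like to see the 28S, rerun an aliquot without the 70°C denaturation step, though there's no need to spend a chip on it.

3. Keep the DNase treatment and no-RT controls, because many fly introns are so short that primers flanking them will still amplify genomic DNA.

If you ever send these for sequencing, tell the facility they're insect samples so they aren't rejected as degraded.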